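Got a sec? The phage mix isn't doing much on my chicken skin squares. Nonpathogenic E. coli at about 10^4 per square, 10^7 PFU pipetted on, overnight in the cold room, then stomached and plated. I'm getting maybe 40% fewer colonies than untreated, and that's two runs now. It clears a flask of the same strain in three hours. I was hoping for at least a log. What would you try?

I'd raise the dose first, to 10^8 and 10^9 PFU per square. On cold skin the phage barely move and won't multiply, so each cell has to be hit by what you apply. Phage per square centimeter matters more than MOI, whereas your warm flask gets both mixing and amplification.

These are the likely limits, in order:

1. There are too few phage for the area. Aim for about 10^8 PFU/cm², concentrating the stock if necessary.

2. Coverage is patchy. Drops bead on fatty skin and miss cells in folds and follicles. Blot the squares before inoculating, then spread the phage over the whole surface at about 20 to 50 µL/cm² and keep them in a humid box.

3. Your phages work poorly in the cold. Test each for adsorption in chilled broth, and favor the ones that still bind well.

To separate these in one run, compare your current and highest doses, spotted or spread, on triplicate squares with buffer controls. Add a high-dose set held for an hour at 37°C before chilling, with its own control. If only that set improves, temperature is the problem. If nothing reaches a log, try a brief dip in concentrated phage to reach sheltered cells.

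At these doses, carried-over phage can kill during recovery and flatter the result. Keep the homogenate cold, pellet and wash the cells, and plate promptly. Resuspending in a small volume will also keep the survivors countable.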